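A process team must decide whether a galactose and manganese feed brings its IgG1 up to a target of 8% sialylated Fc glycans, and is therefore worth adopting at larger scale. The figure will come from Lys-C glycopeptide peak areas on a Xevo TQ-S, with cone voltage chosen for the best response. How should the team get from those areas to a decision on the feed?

If the source strips a fraction F of a monosialylated glycoform, its true share S reads as roughly S(1 − F), so an adequate feed could fail. The stripped ions appear at the parent's retention time. Their area D and the surviving area P give F = D/(D + P), provided that the native unsialylated form elutes separately.

Tuning cone voltage for response won't significantly change F here. Reduce desolvation temperature, gas flow and the less influential capillary voltage together, maintaining parent signal. Once sugar losses are negligible, remeasure, and adopt the feed if it reaches 8%.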